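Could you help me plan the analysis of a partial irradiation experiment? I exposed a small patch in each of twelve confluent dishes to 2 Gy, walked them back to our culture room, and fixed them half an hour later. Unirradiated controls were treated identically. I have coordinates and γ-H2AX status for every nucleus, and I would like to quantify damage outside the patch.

Such damage appears to arise as cells pass along and renew a signal, releasing messengers into the still medium above them. Walking probably dilutes that layer, lowering damage even millimetres away. Controls have no such signal to lose, so report your values as probable underestimates.

Next time, leave half the dishes warm and untouched in the irradiator until fixation, and carry the rest. Match fixation times and subtract each group's own shams. Stationary excess minus carried excess, over a preselected distance band, estimates your loss. Measure this yourself, because the supporting evidence is limited.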